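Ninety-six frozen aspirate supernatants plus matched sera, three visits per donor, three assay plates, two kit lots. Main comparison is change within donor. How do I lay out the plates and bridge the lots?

Keep all of each donor's samples, meaning three visits in both matrices, on one plate. Plate and lot offsets then largely cancel out of the within-donor change.

Assuming 96-well plates and 32 donors, you have 192 samples, which fit only as single wells. Assign 11, 11 and 10 donors, using 66, 66 and 60 wells. Balance study groups across plates and lots, and randomize positions so that visit doesn't track with column or pipetting order. On the fuller plates, the remaining 30 wells take a duplicate eight-point curve including the blank, two kit controls and 12 bridging samples. Use the third plate's six spare wells for replicates.

Run plates one and two on one lot and plate three on the other, without mixing reagents. Put the same 12 bridges on all three, six supernatants and six sera spanning the measurable range, because a lot change can affect the matrices differently. Pools are fine if volume is short. Prepare single-use aliquots beforehand, with a spare set, so that freeze-thaw histories match, and settle each matrix's dilution before committing the plates.

For each analyte and matrix, calculate the median log difference between bridges. Plate one versus two shows ordinary plate variation, while plate three versus their average estimates the lot shift, although that includes its own plate effect. A constant shift needs correcting only for comparisons of absolute levels. If it varies with concentration, it can distort fold changes, so consider Deming regression and check that the result holds within each lot. Analyze log values with visit and plate as fixed effects and donor as a random effect.

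If your assay requires duplicates, you need six plates, ideally with all supernatants on one lot and all sera on the other. If three is the limit, you could run supernatants in duplicate and defer the sera. Whenever a sample needs repeating, rerun all three of that donor's visits together.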